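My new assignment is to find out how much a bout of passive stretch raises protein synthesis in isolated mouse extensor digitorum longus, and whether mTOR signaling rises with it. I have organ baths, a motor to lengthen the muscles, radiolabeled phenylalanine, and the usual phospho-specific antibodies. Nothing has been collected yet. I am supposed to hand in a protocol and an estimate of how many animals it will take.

The decision that matters most is what goes in the bath. I would normally reach for Krebs-Henseleit, but even with glucose and 1× MEM amino acids it can hide the synthesis response while p70S6K phosphorylation climbs. A good blot would falsely reassure me. Both readouts will therefore be done in DMEM with 25 mM glucose.

I'll equilibrate muscles at optimal length for 30 minutes at 37 °C under 95% O₂/5% CO₂, refreshing the medium every half hour. Then come 90 minutes of intermittent 15% stretch, with controls left at rest. The last half hour gets 2.7 mM total phenylalanine and 10 µCi/mL ³H-phenylalanine. After precipitating protein in 10% trichloroacetic acid and washing at least five times, I'll dissolve and count it. The rate is cpm per mg protein divided by the product of medium cpm per nmol phenylalanine and 0.5 hours.

Since the medium advice rests on a single lab's work, I need a pilot showing increased incorporation. Its effect and variance will set my animal numbers. If only phosphorylation responds, I'll revisit the bath before requesting more mice.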